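An entomologist would naturally assume that a beetle able to fly will do so when thrown into the air. Yet dormant darkling beetles can ignore the throw and still fly off a wet tile ringed with water, probably because wetness supplies the motive. An ability can look absent when the test omits the circumstance that brings it out.

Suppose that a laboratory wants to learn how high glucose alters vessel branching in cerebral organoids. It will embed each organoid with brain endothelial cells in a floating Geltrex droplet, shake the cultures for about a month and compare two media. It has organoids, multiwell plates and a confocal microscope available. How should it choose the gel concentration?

The tempting shortcut, growing endothelial cells alone in several dilutions, also judges an ability away from its setting. That plate is the throw, and the organoid is the wet tile. The cells barely connect in 80% gel, so the laboratory would drop it for something near 40%, and risk losing its samples on the shaker.

Motive has nothing to do with it here. The droplet is a temporary vehicle, and as it degrades, its cells arrive at the growing organoid and build networks there. Failure in gel alone is thus no reason to reject a concentration. The laboratory should start at 80%, using 20 µL of Geltrex and 5 µL of suspension containing 50,000 cells, because even 60% droplets break easily. It should then confirm droplet survival and vessel ingrowth with shaken organoids.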